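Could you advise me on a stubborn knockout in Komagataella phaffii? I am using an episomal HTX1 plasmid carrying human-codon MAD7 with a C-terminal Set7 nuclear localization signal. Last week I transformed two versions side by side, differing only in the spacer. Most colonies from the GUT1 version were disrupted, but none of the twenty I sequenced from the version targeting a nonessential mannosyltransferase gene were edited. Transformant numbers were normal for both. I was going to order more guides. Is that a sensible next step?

Yes, order more guides. MAD7 itself needs rebuilding in this yeast when its localization signal and coding sequence are poorly paired, typically human codons with the SV40 signal borrowed from Cas9. Yours carries Set7, and your parallel GUT1 result shows that this exact gene and signal work together. Keep both unchanged. MAD7 guides often fail at difficult targets, so design about six at different sites early in the coding region. Transform them alongside your GUT1 control, sequence colonies from each, and continue with whichever gives frameshifts.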